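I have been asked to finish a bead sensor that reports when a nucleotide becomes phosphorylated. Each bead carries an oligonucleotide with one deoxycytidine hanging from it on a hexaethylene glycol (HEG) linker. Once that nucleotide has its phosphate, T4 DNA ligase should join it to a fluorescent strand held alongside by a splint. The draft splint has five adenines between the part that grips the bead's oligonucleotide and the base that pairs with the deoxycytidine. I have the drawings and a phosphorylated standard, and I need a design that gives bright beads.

The change that matters most is replacing those five adenines with two thymidines. Unpaired bases opposite the linker must either fit within its reach or loop out. Adenines look like a tidy continuation of the helix, but their stacking probably holds the junction too far away. Thymidines can buckle aside.

I can check the fit. A tether typically spans 0.79 times its extended phosphate-to-phosphate length, so HEG's 24.5 Å becomes about 19 Å. For n stacked bases, with m = n + 1, the span is √[(3.3m)² + (20 sin(17.3° × m))²] Å. Two bases give 18.6 Å, while five give nearly 28 Å. With the draft, a fully phosphorylated bead could look almost dark.

This picture is inferred from yields and geometry in one model junction, so I will check it in solution before using beads. I will try two, three and four thymidines with 3.3 µM standard, 4 µM ligase, 1.25 equivalents each of splint and fluorescent strand, and at most 33 µM ATP. A denaturing gel time course will show which converts fastest.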